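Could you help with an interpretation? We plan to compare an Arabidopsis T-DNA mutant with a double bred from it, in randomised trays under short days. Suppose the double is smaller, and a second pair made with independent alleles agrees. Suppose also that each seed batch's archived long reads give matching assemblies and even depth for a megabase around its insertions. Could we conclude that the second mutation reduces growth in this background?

You are comparing relatives that inherited one marked region through different founders. Each founder can pass on its own version of that region, unseen by the marker. With T-DNA, one line can carry a large adjacent duplication that its relative lacks, probably because the original stock was mixed, and the second mutation then gets credit for the difference.

For that to mislead you, the structure in at least one line has to be assumed from its pedigree. Yours would be known for every batch you grow. The assemblies agree, and even depth excludes a neighbouring duplication too long for the reads to span. Your second pair also reproduces the result without relying on the same insertion.

So yes, conclude that losing the second gene reduces growth in this background under short days, and report the comparison as planned.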